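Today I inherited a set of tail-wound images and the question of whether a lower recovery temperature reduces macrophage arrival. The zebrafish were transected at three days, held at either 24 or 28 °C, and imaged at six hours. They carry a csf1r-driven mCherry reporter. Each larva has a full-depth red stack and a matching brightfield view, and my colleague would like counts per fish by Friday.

I should count the red cells in the ordinary way, leave out pigment cells, and report the result as macrophages.

The time to distrust a red count at a six-hour tail wound is when the label is mpeg1:mCherry (gl23). That line also lights up some neutrophils. Alongside mpx:GFP (i114), they amount to around a seventh of labeled cells, though only a couple of percent with the reversed color pair. With gl23 I would need the green reporter, so that I could move evenly double-colored cells into the neutrophil column.

These fish are labeled through csf1r, however, and that reporter does not show the overlap with mpx:GFP. It is the very line I would use to confirm a doubtful mpeg1 result. There is nothing to subtract and no reason to breed another cross.

I'll mark the same region in each tail, from the end of the vascular loop to the cut, and work through the slices with the temperature labels hidden. Shape, position and the brightfield view will help me exclude the pigment cells that csf1r labels. Then I'll compare the two groups using one count per larva.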